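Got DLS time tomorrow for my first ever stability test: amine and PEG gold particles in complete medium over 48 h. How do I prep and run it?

Start the long incubations today, since 48 h won't fit into one session. Set up tubes now for tomorrow's 24 h reading, run 0, 1 and 4 h during the booking, and ask for half an hour the next day for 48 h. If that's impossible, report the longest time you actually reach.

Use a separate 1 mL tube per particle and time point, ideally in triplicate, prepared aseptically. Vortex the stocks, bath sonicate briefly if the supplier allows, and add particles to complete medium while mixing. Use your intended cell dose, or start around 20 to 50 µg/mL. Filter the medium at 0.2 µm beforehand, but don't filter or spin it once particles are in. Incubate at 37 °C, with loose caps in a CO2 incubator to hold the pH. Include medium alone at every time point and each particle in water as the baseline.

At the instrument, choose 37 °C with a viscosity of about 0.75 mPa·s for medium with 10% serum (0.69 for water) and a refractive index of 1.33. Photograph any sediment, invert gently and load a clean, capped cuvette without bubbles. Don't sonicate aged samples, as that undoes what you're measuring. Equilibrate for two to three minutes and take three readings, saving Z-average, PDI, intensity distribution and derived count rate.

Run the medium blank first, because serum gives its own peaks around 10 nm and often up to 100 nm. You want the sample's derived count rate well above it, ideally tenfold. If it isn't, raise the concentration, though gold below about 20 nm may stay hidden.

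An early increase of 10 to 30 nm that then holds usually means a protein corona, and PEG particles should change less. Continuing growth, rising PDI or sediment means aggregation, which is likelier with amine. Also scan 400 to 800 nm against medium, because a broadened, red-shifted gold peak reveals aggregation even when serum confuses the DLS.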